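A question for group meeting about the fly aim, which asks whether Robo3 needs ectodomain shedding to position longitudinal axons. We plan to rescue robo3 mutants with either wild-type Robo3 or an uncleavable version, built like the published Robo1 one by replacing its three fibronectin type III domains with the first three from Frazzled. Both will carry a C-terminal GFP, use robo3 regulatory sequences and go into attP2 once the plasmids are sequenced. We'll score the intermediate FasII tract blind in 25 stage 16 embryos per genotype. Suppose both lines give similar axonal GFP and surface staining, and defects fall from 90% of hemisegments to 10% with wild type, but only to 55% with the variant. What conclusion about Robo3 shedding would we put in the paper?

Let's first see whether the difference is believable. Wild type removes 80 percentage points of defects and the variant removes 35, a little under half as much. With blind scoring and 25 embryos per genotype, that gap is unlikely to be noise, even treating the embryo as the unit. The shared landing site, regulatory sequences and tag rule out the usual transgene differences, and sequencing covers unintended mutations. Similar axonal GFP and surface staining also argue against poor expression or failed delivery. So we have a receptor that reaches the right place and works less well.

Now, what did we change to get it? We replaced three whole domains, a large part of the ectodomain, with those of another guidance receptor. That may remove a cleavage site, but it could also alter how the Slit-binding region is presented, how receptors associate, or which partners they bind. Surface staining tests none of those. A receptor that sheds normally but signals poorly could give exactly our 55%.

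Does the Robo1 design help us choose? It makes the construct a reasonable candidate, but we can't carry over either resistance to cleavage or preservation of other functions to a different receptor. Nothing in our plan measures whether Robo3 is shed, or whether the swap prevents it. Nor can we read the partial rescue as showing that shedding is partly dispensable, since the variant might retain some cleavage.

A blot showing loss of a GFP-tagged cleavage fragment would establish that the swap affects processing, but it still wouldn't tell us that this causes the guidance defect. For that we would need to separate cleavage from domain replacement, for example with a small mutation that demonstrably blocks shedding while preserving Slit binding.

From these data, then, we would draw no conclusion that shedding is required. We would write that replacing the Robo3 fibronectin domains with those of Frazzled impairs intermediate tract positioning without detectably changing axonal or surface expression, and that reduced shedding is one untested explanation. We can be confident in that statement, and it is as far as the paper should go.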